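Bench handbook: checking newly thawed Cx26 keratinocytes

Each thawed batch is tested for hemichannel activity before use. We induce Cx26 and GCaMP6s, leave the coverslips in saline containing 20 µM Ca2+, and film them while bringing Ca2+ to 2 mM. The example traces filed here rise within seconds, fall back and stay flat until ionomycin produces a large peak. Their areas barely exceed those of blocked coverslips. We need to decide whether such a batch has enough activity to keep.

These traces lack the broad wave, peaking at two to three minutes, that normally provides most of the area.

1. Keep the batch for now, because 20 µM preincubation can eliminate this wave despite working channels, possibly by disabling intracellular amplification.
2. Equilibrate fresh coverslips in 60 µM Ca2+ for 15 minutes at room temperature before restoring 2 mM, since preserving the wave matters more than maximizing opening.
3. Test neighboring concentrations with and without 100 µM flufenamic acid, because evidence for the threshold is thin. Adopt the one giving both phases and the clearest separation.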